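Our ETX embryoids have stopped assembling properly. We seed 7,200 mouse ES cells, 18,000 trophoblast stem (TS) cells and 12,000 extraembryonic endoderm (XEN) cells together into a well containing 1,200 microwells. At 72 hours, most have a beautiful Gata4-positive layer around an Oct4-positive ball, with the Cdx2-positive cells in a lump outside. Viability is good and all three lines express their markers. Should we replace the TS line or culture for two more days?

Lower the XEN input first. Dividing by 1,200, you are seeding six ES, fifteen TS and ten XEN per microwell. XEN grips ES at roughly 0.8 nN, against roughly 0.6 nN for TS, so TS relies on there being too few XEN cells to cover the ES cluster. Ten can be enough to cover it, even with healthy TS. Extra days are unlikely to help because mobility falls and sorting mostly finishes within 24 hours.

1. Confirm the ranking in your lines. Let XEN–ES, ES–TS and XEN–TS pairs sit together for an hour and measure their contact angles. Larger angles suggest stronger adhesion.

2. If XEN–ES exceeds ES–TS, hold ES at 7,200 and TS at 18,000. Seed duplicate plates with 3,600, 6,000, 8,400 and 12,000 XEN, giving averages of three, five, seven and ten. Five is the best first guess.

3. Stain one plate for Oct4, Cdx2 and Gata4 on day 1. Incomplete XEN coverage confined to ES is what you want. Fully enclosed ES points to excess.

4. Stain the other on day 3. Record whether ES directly touches TS, and whether XEN surrounds both or only ES.

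5. Choose the dose that most often gives contact plus a shared monolayer. Titrate again if ES number or cell size changes, or if you stagger the additions.

Random loading will leave mixed outcomes at every dose, and about one correct structure in seven is ordinary for wild-type cells. Tally split ES or TS compartments separately, as they are linked to uneven cadherin expression. Overexpressing E-cadherin in ES and P-cadherin in TS can help with that, but overexpressing cadherins in XEN can cause missorting.

The dose effect has little quantitative support and has not been consistent across labs. Use your current dose as the control, and check that exclusion really falls with fewer XEN.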